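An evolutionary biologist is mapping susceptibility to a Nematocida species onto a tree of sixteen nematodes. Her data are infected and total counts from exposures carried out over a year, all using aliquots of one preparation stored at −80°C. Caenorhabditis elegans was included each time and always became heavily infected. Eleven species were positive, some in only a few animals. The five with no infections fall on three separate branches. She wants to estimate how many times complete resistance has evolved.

Every one of her five zeros came from frozen spores whose activity was checked only in a highly permissive host.

Question 1. Why can she not yet infer three origins of resistance?

Answer. Storage can remove a preparation's ability to infect a barely susceptible species while leaving it able to infect C. elegans. Any of the five could therefore be a weak host, and recoding even one tip could change the number of origins. Her eleven positives remain valid.

Question 2. What should she do before fitting the tree?

Answer. Above all, she should retest the five with spores that have never been frozen. She maintains the parasite in live cultures and has larvae waiting on purification day. That day she purifies the spores, filters out worms and eggs, counts, and plates equal doses on at least two strains per species. She adds a higher dose, a permissive host and spore-free controls. She looks for meronts and spores after about 72 hours at 23°C, and again at 120 hours where she found none. She runs perhaps three rounds, each from a new preparation, logging spore age, storage history, and infected and total counts.

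Question 3. How should the results enter her analysis, and what stays uncertain?

Answer. A species infected only by fresh spores is coded as weakly susceptible. One that stays negative is coded as having no infection detected under those conditions. Its 95% upper bound is about 3/n, so 60 negative animals still allow an infected fraction near 5% with that inoculum. Her estimate of origins must carry this qualification.

Support for the storage effect is sparse, and its speed and cause are unknown. She can assess it by applying one preparation, fresh and then stored, to her least susceptible confirmed host, with strain and dose unchanged. That host should then serve as her sensitivity control.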